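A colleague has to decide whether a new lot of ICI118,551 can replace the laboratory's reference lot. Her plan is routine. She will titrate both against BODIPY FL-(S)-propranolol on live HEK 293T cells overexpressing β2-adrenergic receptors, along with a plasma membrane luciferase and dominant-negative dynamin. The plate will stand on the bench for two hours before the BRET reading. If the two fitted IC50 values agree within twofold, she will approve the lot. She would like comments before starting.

An approval based on that plate would rest on two numbers that do not measure simple competition. In these cells, two hours at room temperature with low concentrations of ICI118,551 lifts the signal above that of tracer alone. A one-site competition model can only descend from that level. The software will still return IC50 values, but they will mix displacement with whatever is raising the signal, and their ratio is a poor basis for judging a lot.

Dominant-negative dynamin does not protect her, because the rise occurs with it present. Deleting the high points is no repair either, since it would not show that the remaining points are unaffected. The change that matters is moving the incubation onto ice, which restores a regular competition curve.

The revised procedure is as follows.

1. Transfect cells in suspension at 80,000 per well in a white 96-well plate. Each well receives 0.2 μg receptor DNA, 0.01 μg membrane-targeted Gaussia luciferase DNA and 0.05 μg dynamin2A-K44A DNA.
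2. On the following day, wash into modified Krebs–Ringer medium, pH 7.4.
3. Add 300 nM tracer with matched dilution series of the two lots. Reserve tracer-only and tracer-free wells on the same plate.
4. Keep the plate on ice for two hours.
5. Add 5 μM native coelenterazine and read at 27 °C through 480/20 and 530/20 nm filters.
6. Subtract the tracer-free 530/480 ratio from every ratio, and express the result as a percentage of the tracer-only change.
7. Fit each lot to a one-site competition curve.

The reference lot should come out near 10 nM. Cold affects both affinity and binding rates, so the proper comparator is the reference on the same plate and not a catalog value. She should approve the new lot if its IC50 on the ice-incubated plate lies within her twofold limit of that reference.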